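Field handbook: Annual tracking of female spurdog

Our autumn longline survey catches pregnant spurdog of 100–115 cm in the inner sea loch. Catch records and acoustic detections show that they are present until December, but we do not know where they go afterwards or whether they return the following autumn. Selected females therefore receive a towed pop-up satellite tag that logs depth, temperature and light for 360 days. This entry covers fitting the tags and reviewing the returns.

The muscle below the rear of a spurdog's first dorsal fin is thin, and wires can slowly travel through it, presumably pulled by the tag's drag. A mount placed there may last half a year and still come away at around six to seven months. For a full year, the front wire needs to sit in the cartilage at the base of the fin spine.

1. Dissect a carcass of matching size beforehand. There is no established insertion depth, so you need to see the cartilage and its clearance from the vertebral column.
2. Prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads to cushion the skin, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.
3. Hold a padded plate on each flank below the first dorsal fin, with the front holes over the base of its spine. This position matters most, because it determines which tissue carries the load.
4. Drive the front hollow needle across the body through the cartilage just where the spine starts. It should feel firmer than muscle. Keep off the hard spine and above the vertebral column to avoid injuring either.
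5. Insert the rear needle through the muscle beneath the fin, parallel and one hole spacing behind, so that the plates line up. Draw both wires through and secure the plates.
6. Size the loop to let the tag trail clear of the fin. Extra length invites entanglement.
7. Assign a cause to every early ending, since recapture, sensor failure and constant-depth release (possibly death) also shorten records. Retrieve tags where you can. One that surfaced early with plates and harness attached suggests pull-through. Examine recaptured sharks for shifted wires.

Support for this placement is thin, comes from pregnant females and does not fully separate placement from body size or site, so keep up the checks in step 7. Smaller sharks, other species and longer deployments are untested.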